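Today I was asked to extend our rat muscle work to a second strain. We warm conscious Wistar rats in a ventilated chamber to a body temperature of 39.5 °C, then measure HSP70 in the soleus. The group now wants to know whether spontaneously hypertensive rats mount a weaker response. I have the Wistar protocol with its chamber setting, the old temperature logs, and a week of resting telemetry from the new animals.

HSP70 induction depends steeply on how hot the tissue gets. If I borrow the Wistar setting and the new rats run hotter, I could harm them and mistake a larger heat dose for a strain effect.

In mice, the air temperature giving 39.5 °C can vary by some 5 °C, from 38.5 °C for C57BL/6J to 33.5 °C for C58/J, even though C58/J starts out cooler. I can't transfer those values to rats, and I don't know how large the difference is here. Still, I shouldn't trust resting telemetry or a one-degree safety margin.

I'll check directly with two or three hypertensive rats, beginning about five degrees under the Wistar setting and looking at the signal every five minutes. Only a flat trace below target justifies another 0.5–1 °C. I'll ease off as the warmest rat gets close to 40 °C, and I'll ask the veterinarian beforehand to confirm 40.5 °C or distress as grounds for removal and cooling.

Tissue collection can start when both strains stay within half a degree of target for equal periods. My write-up will give each strain's air temperature.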